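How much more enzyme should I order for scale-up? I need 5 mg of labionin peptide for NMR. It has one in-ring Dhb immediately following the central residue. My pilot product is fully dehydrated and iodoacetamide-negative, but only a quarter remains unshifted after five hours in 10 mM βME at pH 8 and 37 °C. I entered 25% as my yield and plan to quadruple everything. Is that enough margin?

Hold the order, because that 25% may have little to do with yield. Labionin can activate the neighboring Dhb, probably by distorting it, so even perfect product may be mostly labeled within five hours. Your unshifted quarter could simply be waiting to react.

Hydrolyze and derivatize untreated pilot material, compare labionin with lanthionine by LC-MS, and size the preparation from that and your peptide recovery. Since precedent is limited, also measure the labeled fraction f at one and five hours. Matching values of −ln(1 − f)/t support one steadily reacting population.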